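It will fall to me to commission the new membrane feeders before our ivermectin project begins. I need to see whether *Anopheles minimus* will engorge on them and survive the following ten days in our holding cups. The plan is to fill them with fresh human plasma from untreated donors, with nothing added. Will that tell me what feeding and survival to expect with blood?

Plasma misleads when it carries ivermectin and the question is how many die of it. Near the LC50, it kills more *An. minimus* than blood does, and fewer *An. dirus*, which is why drug feeds call for fresh whole blood. My meals contain no drug, though. I'm only measuring willingness to feed and background survival, and both are similar on plasma and blood. I'll use the plasma, record the fraction that engorge, and count survivors on day ten.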